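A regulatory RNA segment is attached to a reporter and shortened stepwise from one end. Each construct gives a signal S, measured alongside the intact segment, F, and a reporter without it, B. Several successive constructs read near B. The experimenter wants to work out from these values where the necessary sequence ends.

Retained activity, (S − B)/(F − B), requires both an intact core and surroundings that permit it to work. A high value therefore establishes that the removed sequence is dispensable there. A low value could mean either core loss or interference, perhaps from a partly removed structure. Adjacent cuts can share that remnant, so consecutive failures remain ambiguous.

It follows that you should cut beyond the whole structure and let the shortest reproducibly active construct define the boundary. Recovery is sparsely documented, so test for it, stopping once deeper cuts through the next whole domain stay inactive.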